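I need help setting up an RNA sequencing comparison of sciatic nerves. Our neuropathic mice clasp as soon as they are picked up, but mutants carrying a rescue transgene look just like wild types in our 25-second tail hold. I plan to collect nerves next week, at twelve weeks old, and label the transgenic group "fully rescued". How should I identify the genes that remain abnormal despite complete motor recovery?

Check that label while the animals are alive. A partial rescue could leave mild neuropathy, in which the hindlimbs start wide and take minutes to close. Your hold would miss this, and you might mistake markers of residual disease for genes irrelevant to movement.

With ethical clearance, video the transgenic mutants and wild-type littermates from the belly side during six minutes of fixed tail suspension, without breaks, stopping for distress. The immediate claspers can be spared.

Have a blinded colleague measure the angle between the hindlimbs at 1–2 and 4–5 minutes, using preset landmarks and frames. Compare per-mouse averages, chiefly the late one, and calculate late minus early. Wild types should mostly stay spread. Evidence for these windows is narrow, so inspect the minute-by-minute curves too.

Then contrast each mutant group's expression with wild type and with the other. If the transgenic mice close late, and rotarod and conduction tests agree, interpret the remaining differences as accompanying partial rescue. If they stay open, write "normal posture for six minutes", which alone cannot prove complete recovery.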